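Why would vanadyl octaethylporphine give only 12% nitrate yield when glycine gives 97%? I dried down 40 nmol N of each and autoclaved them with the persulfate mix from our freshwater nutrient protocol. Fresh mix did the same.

Most likely your freshwater mix has too little base. Glycine oxidizes easily, whereas this porphyrin seems to need strong alkali, and persulfate consumes hydroxide as it decomposes. I'd try these in order:

1. Use 0.05 M potassium persulfate in 0.5 M NaOH (1.35 g and 2.0 g per 100 mL), covering the film for an hour at 121 °C. This should give nearly complete conversion without UV. Alkalinity isn't proven to be the cause, so run your old mix alongside, with and without extra NaOH.
2. Remove all solvent, since traces consume oxidant.
3. If yields stay low, bleach it in dichloromethane in capped quartz under 254 nm UV for about six hours before drying and digesting.

For a quick diagnosis, rinse an emptied, dried digest vial with dichloromethane. Pink color or absorbance near 407 nm confirms surviving porphyrin. If there's none, check your stock concentration. Don't trust δ15N at 12% yield, and fall back on combustion if recovery stays below about 90%.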